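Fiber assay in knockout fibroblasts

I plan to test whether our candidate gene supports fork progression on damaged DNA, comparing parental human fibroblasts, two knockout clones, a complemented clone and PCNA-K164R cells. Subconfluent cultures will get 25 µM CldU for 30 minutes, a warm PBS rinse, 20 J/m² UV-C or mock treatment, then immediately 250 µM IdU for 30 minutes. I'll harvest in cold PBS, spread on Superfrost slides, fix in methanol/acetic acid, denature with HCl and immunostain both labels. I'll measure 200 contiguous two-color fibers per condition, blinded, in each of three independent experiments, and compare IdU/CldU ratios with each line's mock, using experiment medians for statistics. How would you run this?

The number I care about is how far an already moving fork travels after irradiation, so I start with the labels. Leftover CldU could blur the color boundary, but a rinse followed by a tenfold excess of IdU should outcompete it. Halogenated DNA is also somewhat sensitive to UV, which could make the first tract break. However, only CldU is present during exposure, it is the less photoreactive of the two analogs, and every line gets the same sequence. Repair synthesis will take up IdU too, but patches of roughly thirty nucleotides cannot masquerade as tracts many kilobases long.

Next I wonder which forks never reach the measurement. One that stops immediately leaves only CldU and is excluded, which could understate a severe defect. At this dose, though, I would roughly expect lesions several kilobases or more apart on each strand, and lagging-strand lesions seldom stop the fork. Most forks should therefore make some IdU tract. Admitting single-color fibers would bring in ordinary terminations and broken molecules, so the two-color rule is reasonable.

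A fork could also reprime beyond a lesion, leaving a gap too small to see. A normal ratio, even in PCNA-K164R cells, would then be compatible with defective bypass or gap filling. That limits any claim about mechanism, but the question here is progression, and repriming is one way forks progress. Degradation of the first tract could inflate the ratio, although little is likely within thirty minutes, and the CldU lengths already being measured would reveal a substantial loss. Each line's mock accounts for baseline speed, while two clones and complementation address clonal oddities.

I would run it as planned, and I am fairly confident in the design. A larger UV-induced drop in both knockouts, reversed by complementation, would support a role in fork progression on damaged DNA, with the remaining risk that a negative result hides a role behind the fork.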